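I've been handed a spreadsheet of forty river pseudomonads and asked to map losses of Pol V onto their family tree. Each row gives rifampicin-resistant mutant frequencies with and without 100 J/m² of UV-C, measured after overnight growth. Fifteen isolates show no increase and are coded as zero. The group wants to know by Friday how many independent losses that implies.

Most people would feed the zeros straight into an ancestral reconstruction. But I could end up mapping UV sensitivity. That dose may kill so many cells that induced mutants go uncounted, while regrowth hides the damage. Even isolates with several Pol V operons can look negative there and respond strongly to less UV.

I'll recode the fifteen as unknown and request a rerun at 0, 2, 5, 10, 20 and 100 J/m², using independent mid-exponential cultures at matched medium, density and depth, alongside controls with and without Pol V. We need immediate survival counts from the suspensions, then resistant and viable counts after dark regrowth. I'll divide median exposed frequency by median unexposed frequency and use corrected rank tests. The range has thin support, so we'll go lower if the bottom dose responds best or kills heavily.

Even then, I'll be mapping inducibility, since modest induction can occur without Pol V. Counting gene losses needs genome sequences. Friday's answer is that these zeros cannot yet be counted as losses.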